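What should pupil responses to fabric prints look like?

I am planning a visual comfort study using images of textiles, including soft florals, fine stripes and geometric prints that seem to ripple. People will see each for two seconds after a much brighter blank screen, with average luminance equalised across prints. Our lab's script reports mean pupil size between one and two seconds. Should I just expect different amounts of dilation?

Some prints may cause a constriction first. With similar displays, static motion illusions make pupils dip within the first second and then widen, while ordinary photographs keep them dilating. Your fabrics may or may not do likewise. If they do, your script will mostly measure recovery, and averaging the full presentation will also mask the dip.

Pilot a few prints and graph the response from the moment each appears, relative to mean diameter over the preceding 500 ms. Then fix an early window, trying 400 to 650 ms first. In the main study, report the straight-line slope there, your late mean and the full mean. A slope below zero indicates constriction.

Don't equate a dip with discomfort or perceived rippling. Its cause is unknown even for illusions, and contrast or fine detail might suffice. To test rippling, mix in non-rippling versions matched for luminance, contrast and spatial frequency, and see whether the dip disappears and whether it follows each viewer's later motion ratings.

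Keep your script's window if nothing distinct happens early and the scores agree. If a dip appears and reverses, report both phases.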